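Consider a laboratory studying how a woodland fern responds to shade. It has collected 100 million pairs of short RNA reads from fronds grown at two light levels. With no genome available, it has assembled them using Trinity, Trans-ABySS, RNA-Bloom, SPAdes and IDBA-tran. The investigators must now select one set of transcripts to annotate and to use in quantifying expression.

A hasty choice of the top RSEM-EVAL score could mistake a bloated assembly for the best one. That score follows completeness and tolerates heavy duplication and misassembly despite its size penalty. TransRate follows correctness and low duplication but forgives fragmentation. At default settings, the former tends to favor Trinity, Trans-ABySS and RNA-Bloom, and the latter SPAdes. Selecting a single score therefore largely selects the assembler.

First, impose a common minimum contig length, such as 200 bases, and calculate both scores from identical reads.

Second, run BUSCO, keeping the single-copy, duplicated, fragmented and missing fractions apart. Total completeness hides surplus copies.

Third, assess redundancy from duplicated BUSCOs and TransRate's uncovered bases. Expect a few percent of each in lean assemblies, and duplication of around a third in very redundant ones. Compare candidates with each other, since true paralogs and isoforms also count.

Fourth, assess contiguity from complete BUSCOs and known proteins covered almost end to end by one contig. Pooled coverage disguises fragmentation.

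Fifth, settle disagreements by purpose. For the fern, eliminate clearly fragmented or incomplete candidates and take the least redundant among those of similar completeness. Isoform discovery permits more redundancy, while costly false transcripts justify weighting TransRate more. Report both scores and the trade-off.

Sixth, if only redundant candidates are complete enough, cluster or filter them and evaluate again. Duplication should fall while complete genes remain, and a poorer RSEM-EVAL score alone is no reason to reject the result. Examine contigs matching unrelated proteins, since even TransRate's favorite can contain chimeras.

These tendencies come mainly from model organisms, shift with parameters and differ between laboratories. The scores sometimes agree, so check your own two rankings. The effects of the selection and cleanup rules on downstream accuracy are untested. Where a good annotated genome exists, measure recovery and misassemblies directly with rnaQUAST.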